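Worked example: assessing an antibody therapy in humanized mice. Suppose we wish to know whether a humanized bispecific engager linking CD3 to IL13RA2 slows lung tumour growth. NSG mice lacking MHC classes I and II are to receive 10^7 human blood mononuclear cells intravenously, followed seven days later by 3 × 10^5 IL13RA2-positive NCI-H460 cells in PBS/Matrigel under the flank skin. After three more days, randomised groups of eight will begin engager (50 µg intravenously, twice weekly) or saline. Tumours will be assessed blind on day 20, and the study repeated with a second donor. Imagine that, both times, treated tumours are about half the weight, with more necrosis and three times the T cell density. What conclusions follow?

I picture myself as an injected T cell. I spend a week in a mouse lacking MHC, so I get little of the stimulation that drives graft-versus-host disease. Then I meet H460 cells bearing foreign HLA and may attack them unaided. Could that explain the result? It would have to be much stronger in one randomised group with each donor, which is unlikely, since saline mice receive the same cells.

Next the engager arrives and binds my CD3. It might activate me somewhat without IL13RA2, and saline cannot distinguish that from targeted bridging. This limits the mechanistic claim, although the benefit would still be caused by the drug.

Finally, I am counted in a smaller tumour. Could I merely be more crowded? Halving the mass with unchanged T cell numbers would double density, so a threefold rise implies only roughly 1.5 times as many cells, and I would want counts from viable regions.

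I conclude that the engager slows growth of newly implanted subcutaneous H460 tumours with both donors, with necrosis and T cell enrichment consistent with T cell killing. Showing IL13RA2 dependence would need an irrelevant-target CD3 engager or antigen-negative tumours, and dosing from day three leaves regression of established lung tumours untested.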